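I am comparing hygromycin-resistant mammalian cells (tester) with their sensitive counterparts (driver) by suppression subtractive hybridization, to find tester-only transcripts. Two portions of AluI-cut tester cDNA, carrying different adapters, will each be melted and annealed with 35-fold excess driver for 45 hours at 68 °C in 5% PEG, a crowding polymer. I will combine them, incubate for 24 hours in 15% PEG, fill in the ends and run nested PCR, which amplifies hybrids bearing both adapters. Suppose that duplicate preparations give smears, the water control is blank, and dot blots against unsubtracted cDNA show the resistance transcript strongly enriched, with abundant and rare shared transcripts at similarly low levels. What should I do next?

The resistance transcript is a true tester-only message, and its enrichment shows that ligation, hybridization and amplification all worked. Duplicate smears and a blank water control fit a complex product without reagent contamination. What matters now is whether anything remaining would make cloning unproductive.

Driver cannot capture every shared strand. At 35-fold excess, roughly one in 36 shared tester strands that anneal will find a tester partner, and PCR will amplify any such pair bearing both adapters. Abundant messages might therefore have swamped the product, but they anneal fastest in the first step, when their partners carry the same adapter or none. Their low signal on the blots shows that this removal worked.

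Rare shared messages could escape for the opposite reason, by annealing too slowly and then pairing once the PEG rises to 15%. However, crowding speeds their pairing with driver too, and the long first incubation gives them time to be captured. The blots show them equally low, so there is no sign of preferential escape. Thousands of faint species can still add up to a share of the clones, but that is the ordinary background that screening removes.

Could the long incubation instead exhaust the wanted strands before the portions meet? Self-annealing slows as strands are depleted, so it leaves a single-stranded remainder, and the resistance transcript evidently left enough. Very rare targets, or those cut into tiny pieces by AluI, may be missed, which limits completeness without undermining what we recover.

The subtraction has very likely worked, and we should go ahead and clone the nested PCR products. From there we follow the usual course of screening colonies with tester and driver probes, sequencing the differential inserts, and confirming candidates in RNA from both cell lines.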